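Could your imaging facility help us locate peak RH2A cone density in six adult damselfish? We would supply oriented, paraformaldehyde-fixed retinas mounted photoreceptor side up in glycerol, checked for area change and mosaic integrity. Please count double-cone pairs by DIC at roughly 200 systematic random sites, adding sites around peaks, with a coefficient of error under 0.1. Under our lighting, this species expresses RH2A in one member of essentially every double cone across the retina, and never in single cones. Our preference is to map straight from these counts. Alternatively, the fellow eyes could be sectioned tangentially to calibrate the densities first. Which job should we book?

DIC will show double-cone pairs, while the quantity of interest is cones expressing RH2A. The two maps would peak in different places if the number of RH2A cells per pair varied across the retina. Is there room for that here?

Under your lighting, essentially every double cone has one RH2A member, throughout the retina, and single cones contribute none. Regional opsin switching and an uncounted RH2A population are therefore excluded. One pair represents one RH2A cone, so there is no need to identify which member expresses it. Expression per cell might vary, but that would not alter cell density.

Could the mounted tissue differ from the original retina in a way that moves the peak? Fixation, glycerol and flattening can change area or disrupt packing, but area change and mosaic integrity are already being checked. Orientation is preserved, and mounting photoreceptor side up allows paired inner segments to be distinguished from single cones by focusing through the layer.

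Might the sampling miss a small dense region? Roughly 200 systematic random sites give broad coverage, and additional sites around the peaks refine the locations that matter. A coefficient of error under 0.1 describes the overall count more than the precision of peak position, but the local sampling and comparison among six fish address that question directly.

What would the fellow eyes add? Tangential sections would introduce their own shrinkage, oblique cuts through a curved retina, and uncertainty in matching positions between eyes. Any disagreement could reflect those differences as easily as an error in the wholemount. A uniform calibration factor could not move the peak, and a regional one would be particularly vulnerable to poor registration. Labeling the sections for RH2A would only reconfirm a correspondence already known for these conditions.

Book the wholemount DIC counts and map RH2A density directly, at one cone per pair, without sectioning the fellow eyes.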